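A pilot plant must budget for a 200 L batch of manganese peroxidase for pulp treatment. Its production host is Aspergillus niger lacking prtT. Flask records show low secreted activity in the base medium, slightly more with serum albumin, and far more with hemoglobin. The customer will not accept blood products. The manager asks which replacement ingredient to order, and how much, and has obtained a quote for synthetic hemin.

Question 1. Do the records justify ordering enough hemin to replace hemoglobin's heme?

They do not. Hemoglobin also supplies protein, and albumin is a poor stand-in that recovers little of the benefit. Soy protein and skim milk can deliver the whole gain without heme, even in this kind of host, whereas hemin may deliver none.

Question 2. What should be measured before ordering?

Run four-day flasks, all containing 5 g/L casamino acids, with nothing extra, soy, milk, filtered hemoglobin, and fresh hemin with and without protein. Try doses around 5 g/L for soy and 7.5 g/L for milk, from autoclaved stocks. Using daily blank-corrected activities, divide each protein's gain over base medium by hemoglobin's gain at the same time and protein dose. This check matters because findings differ between laboratories.

Question 3. What should be ordered if both ratios approach one and hemin adds nothing?

At those doses, the batch needs 1 kg of soy protein or 1.5 kg of skim milk powder. Budget for extra purification too. Neither ingredient is suitable if the customer also requires a chemically defined medium.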